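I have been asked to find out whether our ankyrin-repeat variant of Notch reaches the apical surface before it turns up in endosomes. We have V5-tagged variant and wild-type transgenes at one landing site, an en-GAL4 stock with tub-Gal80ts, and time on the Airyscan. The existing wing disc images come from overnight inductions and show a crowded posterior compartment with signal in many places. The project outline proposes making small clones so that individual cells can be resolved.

Clones would separate the cells, but they would still contain protein of mixed ages. I need a defined start. My instinct is that nothing will stain before six or eight hours, yet a two-hour release from Gal80ts can already give detectable Notch in single, well-separated cells. At that point it is still in the endoplasmic reticulum (ER). A short pulse could therefore give me both isolated cells and a starting line.

These are my steps.

1. I will raise both genotypes at 18 °C and shift them to 29 °C for two hours.
2. I will fix one batch straight away, return the others to 18 °C, and fix them one, two and four hours later.
3. I will search the posterior compartment at high magnification, setting background from the anterior side. The stacks must span the full cell height, because an apical scan could make a successful pulse look empty.
4. If positive cells run together, I will shorten the pulse. If I find none, I will extend it.
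5. I will test the first perinuclear puncta against Calnexin, since I could easily mistake them for endosomes.
6. I will look for Golgin84 overlap above the nucleus at one hour, and for apical membrane signal at two, using endogenously tagged Notch as a reference. At four hours I will check Rab5, Rab7 and a DNA stain.
7. I will confirm that the wild type advances in order before interpreting the variant.

I should expect label across the whole apical face. The subapical honeycomb belongs to much longer inductions, around 14 hours.

The timings are qualitative and rest on hh-GAL4 with an 18 °C chase, so I must pilot them with en-GAL4. The scattered onset probably reflects cells escaping repression at different times, though that is untested. I can claim a gross routing defect from this, but I cannot exclude a small difference in speed.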